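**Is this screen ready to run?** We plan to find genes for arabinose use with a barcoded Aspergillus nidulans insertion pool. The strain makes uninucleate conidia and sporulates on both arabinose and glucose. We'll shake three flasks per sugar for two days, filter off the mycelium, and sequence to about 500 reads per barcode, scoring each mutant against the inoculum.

**Best answer:** Most people would ask about sequencing depth, but 500 reads per barcode is ample for counting.

I'd look instead at your use of bulk biomass to score a competition among things that stay attached as they grow. When offspring separate and remix, their good and bad luck averages out. When they remain joined, a chance head start can persist, and probably ends up being counted as fitness.

Your germlings will grow into tangled hyphae, so each flask may favour different mutants for no genetic reason. You could chase false arabinose genes and miss modest real ones. In Trichoderma atroviride, replicate scores correlate at about 0.1 from liquid mycelium, against about 0.6 from conidia formed on plates. The evidence is narrow, so for Aspergillus this is a suspicion to test.

Before scaling up, pilot a spore-to-spore assay beside your flasks. Split fresh conidia into a starting reference and inocula for minimal agar with 1% arabinose or 1% glucose. Once new conidia mature, harvest and mix each replicate's crop for DNA. Require depletion against both the reference and the glucose plates, which filters out mutants that sporulate badly everywhere. Check replicate correlations as well as known arabinose mutants, and run the full screen on plates unless the flasks prove equally reproducible.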